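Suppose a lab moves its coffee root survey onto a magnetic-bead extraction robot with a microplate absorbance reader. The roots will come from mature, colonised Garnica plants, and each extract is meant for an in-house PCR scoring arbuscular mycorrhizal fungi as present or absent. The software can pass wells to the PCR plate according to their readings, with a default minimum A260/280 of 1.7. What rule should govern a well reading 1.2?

Let amplification decide. A ratio compares light absorbed by everything in the well, whereas a band requires target and a working polymerase. The two can therefore disagree: Zymo Quick-DNA Fecal/Soil extracts of these roots amplify at an A260/280 near 1.1. Should bead extracts behave likewise, which needs checking, the default would reject usable wells.

Dilution lowers both inhibitors and target, so test undiluted, 1:10, 1:50 and 1:250. Added target reveals suppression, so run each with and without it. Provided added target alone amplifies and water stays blank, pass any well giving the expected band unspiked.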